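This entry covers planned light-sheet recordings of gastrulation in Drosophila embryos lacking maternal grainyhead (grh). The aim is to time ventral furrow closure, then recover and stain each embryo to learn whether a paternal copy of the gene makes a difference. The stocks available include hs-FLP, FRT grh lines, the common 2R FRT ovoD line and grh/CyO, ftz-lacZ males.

1. Leave the ovoD line out. That chromosome is zygotically lethal over grh, so it yields no mothers.
2. Induce FLP clones in FRT42D grh/FRT42D GFP females, choosing a maternally expressed GFP so that heterozygous germlines label their eggs.
3. Use fathers without GFP, so that any signal traces to the mother.
4. Mount only nonfluorescent embryos, because these come from mutant clones. Expect few.
5. Never call a recovered embryo a zygotic null merely for lacking lacZ stripes, since balancer carriers seem rarely to stain without maternal grh. File its movie as maternal loss, zygotic genotype unknown.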